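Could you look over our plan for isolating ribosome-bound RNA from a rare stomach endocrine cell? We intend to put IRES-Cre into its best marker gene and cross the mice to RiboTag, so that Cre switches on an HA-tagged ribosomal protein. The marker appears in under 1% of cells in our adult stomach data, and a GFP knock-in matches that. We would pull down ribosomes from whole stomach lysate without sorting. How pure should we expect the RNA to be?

Purity depends on the marker's history, because the tag stays on in all descendants of a recombined cell. Your adult GFP cannot show that history. Mouse Tnfrsf17 (BCMA) has an equally tidy reporter, limited to antibody-secreting cells, but constitutive BCMA-Cre marks the animal throughout, probably from transient transcription in 4- to 8-cell embryos. If your locus behaves similarly, your pulldown will resemble whole stomach.

1. Before building anything, check the marker in oocytes, zygotes, each cleavage stage, morulae and blastocysts, then through implantation and the days just after. Do not pool stages or stop at a negative blastocyst.
2. If it appears early, choose another marker or induce CreERT2 in adults, keeping uninduced controls. You could also sort cells from your GFP line if total RNA would do.
3. Transcript levels cannot reliably predict recombination, so stain stomach, liver and blood for HA in the first litter, alongside Cre-negative RiboTag siblings. Widespread staining only in carriers points to embryonic activity. Staining in noncarriers points to parental germline recombination or maternal carryover.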